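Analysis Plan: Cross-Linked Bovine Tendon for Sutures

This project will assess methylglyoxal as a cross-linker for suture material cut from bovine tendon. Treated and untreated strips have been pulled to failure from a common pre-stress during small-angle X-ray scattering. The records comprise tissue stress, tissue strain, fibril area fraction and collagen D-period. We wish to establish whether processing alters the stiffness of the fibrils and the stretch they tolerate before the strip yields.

We will compare pre-stress periods, D₀, before normalising. Methylglyoxal can contract the period by a nanometre or two, approaching native extension to yield, so individually normalised strain could pass off recovered shortening as greater reach. Whether bovine strips contract this much needs checking.

Should the shift be appreciable against control extension, the primary outcomes will be absolute D at tissue yield (0.2% offset) and stiffness in MPa/nm, defined as the maximum gradient of smoothed fibril stress versus D. Percentage strain will be supplementary. Should the shift be negligible, conventional strain will suffice.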